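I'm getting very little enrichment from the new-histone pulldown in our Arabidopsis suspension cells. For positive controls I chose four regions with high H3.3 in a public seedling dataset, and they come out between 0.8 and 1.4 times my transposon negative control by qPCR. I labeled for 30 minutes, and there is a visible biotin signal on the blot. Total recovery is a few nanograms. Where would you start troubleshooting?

I'd start with the positive controls. High H3.3 in seedlings doesn't guarantee rapid turnover in suspension cells, and Arabidopsis H3.3 is often enriched toward the 3' ends of genes, where it may be fairly stable. Your result could therefore come from a working pulldown.

1. Test better loci using the DNA you have. Choose promoter-proximal nucleosomes at several genes highly expressed in your culture, plus two or three silent regions. Keep amplicons under about 100 bp for mononucleosomes and calculate percent input.
2. Run an unlabeled sample through the whole procedure, which is the most decisive check. Similar recovery means that background dominates, so preclear, block the beads and wash more stringently. A few nanograms alone tells you little.
3. Confirm that the blot signal is at histone size and depends on labeling, since plants have endogenous biotinylated proteins. If it isn't, and you use AHA, make fresh ascorbate, reduce competing methionine and try a one to two hour pulse.
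4. Consider replication if labeled recovery clearly exceeds background but remains flat. Dividing cells deposit new histones everywhere, including transposons, so compare a slower-growing culture or an aphidicolin-treated one.

If recovery depends on labeling but qPCR stays ambiguous, sequence the pulldown and input shallowly. A few nanograms is enough, and averaging genes by expression can reveal enrichment that four loci miss.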